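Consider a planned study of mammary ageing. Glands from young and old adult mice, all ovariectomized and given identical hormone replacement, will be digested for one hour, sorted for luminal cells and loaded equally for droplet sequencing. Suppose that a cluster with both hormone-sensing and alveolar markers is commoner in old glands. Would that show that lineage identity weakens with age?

Estrous stage can be dismissed, since hormones are controlled. However, the inference equates one recovered object with one unit of a tightly connected structure. Units left unresolved are reported as a single composite. By a similar logic, analyses of neural activity can find too few encoded variables, probably partly because clusters for correlated variables fuse.

Here the composite would be two attached cells. If old glands dissociate less completely, that alone could mimic weakening identity.

Equal loading is no defence. Epithelial doublet estimates can reach roughly 30% after sorting, probably through attachment, which loading does not predict. Regard the cluster as suspected doublets. In each mouse, compare it with both parents and with their equally weighted synthetic mixture. Keeping proliferating cells, remove it if the mixture fits best, correlating at 0.99 or above, counts exceed both parents, unique markers are absent and DoubletFinder calls concentrate there. Otherwise, confirm co-expression in situ before claiming an age effect.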